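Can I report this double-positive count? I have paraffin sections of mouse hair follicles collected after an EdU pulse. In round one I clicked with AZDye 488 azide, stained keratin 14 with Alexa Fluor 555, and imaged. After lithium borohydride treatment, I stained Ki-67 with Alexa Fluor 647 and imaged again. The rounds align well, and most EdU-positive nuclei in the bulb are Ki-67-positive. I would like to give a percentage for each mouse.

Yes, count them as usual. Such overlap is suspect when the later antibody shares the EdU channel, because clicked AZDye 488 stays bright through borohydride, unlike Alexa Fluor 488 on antibodies, and makes labeled nuclei look positive for whatever follows. Your Ki-67 is in far red, well separated from EdU and unused in round one, so that carryover does not reach it. Set the Ki-67 threshold from your normal negative control, divide the number of double-positive nuclei by the number of EdU-positive nuclei, and multiply by 100 for each mouse.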